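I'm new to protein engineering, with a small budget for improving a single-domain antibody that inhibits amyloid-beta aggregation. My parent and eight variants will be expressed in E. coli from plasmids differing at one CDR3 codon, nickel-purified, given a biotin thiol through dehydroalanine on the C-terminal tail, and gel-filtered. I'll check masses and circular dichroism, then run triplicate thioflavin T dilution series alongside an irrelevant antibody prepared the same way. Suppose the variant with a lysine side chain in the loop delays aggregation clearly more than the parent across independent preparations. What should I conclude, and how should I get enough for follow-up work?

The likeliest explanation would be that the lysine substitution makes a better inhibitor in your assay. Because it is encoded in the plasmid, every new culture will produce it, and the chemistry serves only to attach biotin to the tail.

That chemistry could in principle change what you are testing. Dehydroalanine can react with a lysine amine, joining the loop to the tail or linking two antibodies. However, the added thiol should react much faster under mild conditions, and an internally linked product would lack biotin, which your mass check would reveal. Gel filtration should remove dimers, aggregates and leftover reagents, while circular dichroism would flag gross misfolding. None of these is a persuasive explanation if your checks are clean.

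Carried-over nickel, the biotin tag or interference with thioflavin T could also shift the curves, but the parent and irrelevant antibody go through the same process. A dose-dependent delay that repeats across preparations is also hard to explain by dye quenching, which mainly changes signal height. The extra positive charge may attract negatively charged amyloid-beta, but that would be a route to real inhibition. The remaining risk is overinterpretation, since delayed fibril formation does not tell you whether binding is tighter or whether the peptide waits as monomers or oligomers.

I would conclude, with reasonable confidence, that this substitution improves the delay of fibril formation under your conditions. To get more, grow a larger culture from the same plasmid, sizing it from your measured final yield per litre, and purify, biotinylate and check the protein exactly as before.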